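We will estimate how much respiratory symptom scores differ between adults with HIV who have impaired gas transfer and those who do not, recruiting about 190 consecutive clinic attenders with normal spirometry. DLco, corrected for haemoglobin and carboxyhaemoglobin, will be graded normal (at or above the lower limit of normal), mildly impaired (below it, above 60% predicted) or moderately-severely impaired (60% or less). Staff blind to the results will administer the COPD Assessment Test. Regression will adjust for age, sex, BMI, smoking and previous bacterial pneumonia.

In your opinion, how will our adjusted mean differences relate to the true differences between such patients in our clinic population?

I start with who gets counted. Consecutive recruitment leaves behind people who rarely attend or cannot perform the breath-hold. To distort a difference much, those losses would need to be substantial and depend jointly on symptoms and DLco, which seems unlikely in routine HIV follow-up. Excluding abnormal spirometry simply defines the population.

Next I follow the carbon monoxide. Anaemia and carboxyhaemoglobin could reduce uptake without lung damage, but both are corrected. Test variability will move some borderline patients into neighbouring grades, probably narrowing the contrasts slightly. Grading then discards variation within each band. That would matter if I wanted the shape of the relationship, but the target is the difference between these groups, and their means retain it.

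Finally, symptoms become a questionnaire total. Sleep and energy items pick up non-respiratory complaints, but they belong to the chosen score, and staff cannot steer answers by DLco. The regression handles the main background differences.

I expect your adjusted mean differences to be close to the true adjusted differences in your clinic, with no important systematic bias. The moderately-severely impaired group will probably be smallest and have the widest interval. I would report them as associations, without claiming that impaired gas transfer causes the symptoms.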